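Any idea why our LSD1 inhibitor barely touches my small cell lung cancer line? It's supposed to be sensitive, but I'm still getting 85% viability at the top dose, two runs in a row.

The likeliest reason is that the assay is too short. LSD1 inhibitors change the neuroendocrine programme and slow growth gradually, so even sensitive small cell lines can look untouched at three or four days. If that's your window, extend it to 10 to 14 days, reading on days 7, 10 and 14. Replenish drug every three or four days and split all wells by the same ratio when needed, since crowded controls hide the effect.

Next, your culture may not be in the sensitive state. Responders are mostly classic neuroendocrine lines, and cultures can drift towards a more adherent, resistant form. Check ASCL1 if your line should express it, and thaw an early, authenticated, mycoplasma-free vial if it has fallen. Keep the floating cells when you feed, or you'll select for that drift.

The compound could also be inactive or underdosed. Make a fresh stock and run it beside iadademstat or GSK2879552, covering roughly 1 nM to 1 µM, ideally with a known responder such as NCI-H1417. Finally, large clumps can distort viability readings, so confirm the endpoint by counting dissociated cells. Expect fewer cells rather than many dead ones: if your 85% is the live fraction by trypan blue, you could be missing substantial growth inhibition.

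To separate these quickly, take RNA at about 72 hours and look for falling GRP or ASCL1 and rising NOTCH1 or HES1. Global H3K4me2 often barely moves, so don't rely on that blot. If the transcripts shift, the drug is active and probably needs more time. If only the reference inhibitor shifts them, suspect your compound. If neither works in your line but both work in the known responder, get a fresh culture or switch lines.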